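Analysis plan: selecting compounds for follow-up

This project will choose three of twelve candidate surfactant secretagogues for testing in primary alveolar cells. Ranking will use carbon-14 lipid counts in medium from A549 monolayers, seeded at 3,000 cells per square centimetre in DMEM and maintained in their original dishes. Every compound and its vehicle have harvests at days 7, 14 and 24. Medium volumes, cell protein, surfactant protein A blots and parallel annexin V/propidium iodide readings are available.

Compounds will be ranked on day 7 alone, near the expected secretory peak. For each dish, we will multiply lipid counts per millilitre by medium volume and divide by cell protein, then rank treated-to-vehicle ratios. Increases accompanied by extra cell death will not qualify.

Later harvests will be reported separately, however strong their surfactant protein A signal. Aged monolayers secrete poorly, and around a third of their cells may be dead or dying. Using or pooling those harvests could promote compounds that merely release membrane lipid from damaged cells.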